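Weak cell fusion can be misread as showing that a peptide cannot replace a receptor's missing end. Often the timetable, designed for the complete receptor, is responsible. The truncated version probably assembles slowly, and improves given time with peptide at a suitable temperature. A protocol inherited from one candidate can shortchange the next.

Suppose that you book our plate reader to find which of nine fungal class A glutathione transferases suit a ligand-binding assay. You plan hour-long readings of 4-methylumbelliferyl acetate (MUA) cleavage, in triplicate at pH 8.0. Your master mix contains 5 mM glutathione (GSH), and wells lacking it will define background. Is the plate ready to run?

We would change the layout first. It imposes one mixture on proteins whose needs may differ, so those least suited to it will be marked down. Your GSH is the inherited timetable, and you could reject working isoforms while subtracting their real activity as background.

Class A enzymes from fungi can turn over MUA slowly by themselves. GSH makes some faster and others undetectable, and waiting longer is not the remedy here. Treat wells with and without GSH as two separate assays, each containing 2 µM enzyme and 200 µM MUA. Supply an enzyme-free blank for each, because GSH also cleaves the ester. Keep any isoform that clearly outruns its blank in either assay, and leave GSH out when you return to measure binding by ligand inhibition.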